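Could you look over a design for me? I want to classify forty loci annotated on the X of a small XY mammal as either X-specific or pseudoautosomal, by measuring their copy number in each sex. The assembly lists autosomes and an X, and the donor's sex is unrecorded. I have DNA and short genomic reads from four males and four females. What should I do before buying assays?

DNA read depth follows copy number, so your reads can test each label. Allow for a third outcome, absence from females. Tree shrew TS_3.0 lists no Y but holds megabases of male-only sequence, likely misassembled Y, and a two-way classification has no place for that.

Measure depth in windows across all forty loci, leaving zero-coverage positions in. Scale each animal by its autosomal depth, then divide females by males. Read about two as X-specific, about one as pseudoautosomal or autosomal, and under about 0.3 as candidate Y. Avoid whole-chromosome averages, which conceal such blocks. Confirm candidates by male-specific PCR, using primers that distinguish any similar X copy.

Is this certain to work? Depth-based assignment is dependable in mammals and insects, and the 0.3 cutoff works on scaffolds with ordinary genome sequencing. For your windows it is a value to try, checked by the PCR. It also misses roughly a quarter to a third of Y fragments in humans and fruit flies, so higher ratios cannot rule Y out. Run the depth comparison now, drop misplaced blocks from your X set, and buy assays for the rest.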